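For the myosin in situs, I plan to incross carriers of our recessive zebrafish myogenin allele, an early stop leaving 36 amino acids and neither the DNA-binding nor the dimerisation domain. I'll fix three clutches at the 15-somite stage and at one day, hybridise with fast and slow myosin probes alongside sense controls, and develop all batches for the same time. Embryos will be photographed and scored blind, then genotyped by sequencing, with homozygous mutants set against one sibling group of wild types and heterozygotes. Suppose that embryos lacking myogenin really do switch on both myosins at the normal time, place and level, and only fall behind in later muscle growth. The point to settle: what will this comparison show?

If this comparison misled you despite clean sense controls, one place to look would be the pooled sibling group. About two thirds will be heterozygotes, so a partial phenotype could lower the baseline and hide a mutant deficit. That would require one lost copy to reduce myosin nearly as much as two. Your allele is recessive, and a 36-residue fragment that can neither dimerise nor bind DNA is an implausible dominant negative. Moreover, if complete loss leaves early myosin normal, half the dose should too. Your sequencing lets you check the heterozygotes separately anyway.

The other step those controls cannot see is colour saturation, which could conceal a modest difference in transcript level. That limits how quantitative your claim can be, but under your supposition there is no difference to conceal. The later growth deficit should have little effect this early.

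I would expect homozygotes, about a quarter of each clutch, to be indistinguishable from their siblings at both stages. Slow myosin should appear in adaxial cells and later in superficial fibres, with fast myosin coming up on schedule in the fast domain, and blind scores should not track genotype. That would support myogenin being dispensable for switching on either myosin.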